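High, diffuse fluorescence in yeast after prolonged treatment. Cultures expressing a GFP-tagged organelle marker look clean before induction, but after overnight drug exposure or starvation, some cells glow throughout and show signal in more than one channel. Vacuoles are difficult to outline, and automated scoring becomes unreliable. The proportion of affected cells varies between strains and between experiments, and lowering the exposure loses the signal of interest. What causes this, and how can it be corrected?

The glowing cells are most likely dead or dying. Dead yeast become broadly autofluorescent and lose vacuole integrity, which explains both the signal in several channels and the missing outlines. Survival differs between strains and cultures, so the proportion varies.

To confirm this, treat an untagged strain in parallel and add propidium iodide at about 2 µg/mL for five minutes, using heat-killed cells as a positive control. Glow in untagged, dye-positive cells settles it. If the reporter is red, or the glow confuses the stain, use methylene blue in brightfield.

The best correction is to sample before the cells die. Try 0, 2, 4, 8 and 16 hours, and choose a point with a measurable response and about 90% survival in every strain. Start from log-phase cultures at the same density with good aeration. If necessary, lower the dose or use prototrophs, since some auxotrophs survive starvation poorly.

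Keep the exposure your marker needs, and exclude dead cells before segmentation using the dye or an otherwise empty channel. Report the excluded fraction, because survivors of heavy killing may be unrepresentative. Labelling with FM4-64 before treatment helps outline vacuoles, paired with a spectrally separate viability stain.

If living cells also glow, check for ade1 or ade2 pigment, which is vacuolar, and grow them in synthetic medium with extra adenine.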